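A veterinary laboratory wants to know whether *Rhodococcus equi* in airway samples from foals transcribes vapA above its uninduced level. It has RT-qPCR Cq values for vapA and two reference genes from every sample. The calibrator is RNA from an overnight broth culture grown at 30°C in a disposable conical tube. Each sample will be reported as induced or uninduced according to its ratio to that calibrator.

Let S be a sample's normalized expression, B the uninduced level, and v the factor contributed by the calibrator's growth vessel. The reported ratio is S/(vB). Some plastics switch vapA on at 30°C, pushing v to many tens, so induced samples can appear uninduced. Reference genes cannot cancel v, because the extra transcript is real. Nor can a fixed correction, because v varies between lots.

Therefore, regrow the calibrator in glass, starter included, and recalculate. Evidence for this effect is limited, so measure v by growing parallel 30°C cultures in your tubes and in glass.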